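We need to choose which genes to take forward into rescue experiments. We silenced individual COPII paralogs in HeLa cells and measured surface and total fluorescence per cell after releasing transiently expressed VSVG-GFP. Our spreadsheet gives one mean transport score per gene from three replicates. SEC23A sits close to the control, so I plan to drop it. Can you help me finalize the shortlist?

Rescore before dropping SEC23A. SEC23B probably compensates at modest cargo loads, so a mean dominated by dim cells can conceal inhibition of roughly 30% in bright ones. That size is only a loose guide, so check your own cells. Keep the brightest, and divide cells into low, medium and high total GFP using shared boundaries, with high starting at each replicate's control 80th percentile. Using background-corrected surface/total ratios, report 100 × (1 − knockdown median/control median) for each class. Shortlist the genes that reproducibly inhibit transport in high expressers.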